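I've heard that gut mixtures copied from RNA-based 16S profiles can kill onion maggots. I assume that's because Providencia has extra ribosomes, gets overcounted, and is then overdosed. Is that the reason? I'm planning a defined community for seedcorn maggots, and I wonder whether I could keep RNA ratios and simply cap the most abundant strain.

RNA-like ratios do drop onion maggot survival below germ-free levels, while DNA-like ratios keep it normal. The proportions are responsible, but your mechanism is unproven. Providencia's larger RNA share could reflect ribosome content or extraction kits, and the harm could come from its excess or from shifts in minor members, which a cap might not fix.

Start from DNA instead. Template comparisons differ between labs, so check seedcorn maggot survival and weight against germ-free and natural-community controls. Keep the recipe if it matches the natural group, and otherwise change ratios or strains.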